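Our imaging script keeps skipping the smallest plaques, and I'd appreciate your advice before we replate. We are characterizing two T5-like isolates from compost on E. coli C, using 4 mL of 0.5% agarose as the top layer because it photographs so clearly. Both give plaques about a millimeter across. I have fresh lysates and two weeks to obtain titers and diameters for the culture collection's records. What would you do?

Switch to 0.3% ordinary bacteriological agar, made with 3 g per liter of broth and poured on a 1.5% agar base, and then verify that your counts have leveled off. Overlays of 0.5–0.75% can understate a titer severalfold, so adjusting the script may leave much of the problem untouched.

Simply diluting your agarose is unlikely to do as well. At matching low concentrations, it can yield fewer plaques than agar, with half the diameter or less. The likely reason is that its firmer network impedes the phage. That mechanism is unconfirmed and the supporting evidence is slim, so test each isolate.

In the first week, carry out three independent runs. For each, prepare one dilution series per isolate and pour duplicate plates with 0.2%, 0.3% and 0.5% agar. Use the same host density, incubation and overlay volume throughout. I would pour 10 mL, as my expectations may not hold for your thinner layers. If either genome unexpectedly exceeds 200 kb, include agarose at about 0.15%, which can suit jumbo phages.

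Rest the plates on a level surface for half an hour at around 20 °C, giving the 0.2% plates longer. If the layers look liable to slip, incubate them all with the lids on top.

Put a ruler in every image, measure well-separated plaques, and check the script's counts by eye. Obtain each titer from PFU/mL = N/(V × d), where N is the count, V is the milliliters plated and d is the dilution, such as 10⁻⁸.

Next, plot log titer against agar concentration and look for the flat region at the soft end. It represents your best attainable recovery in this setup, without guaranteeing that every infectious particle registers. Within it, choose the weakest gel that sets every time and avoids merged plaques. That will usually be 0.3%, although sparsely plated 0.2% is an option if the script needs larger targets.

In the second week, collect the final measurements with that one formulation. Send the recipe with the records, because values from other overlays cannot be compared directly.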